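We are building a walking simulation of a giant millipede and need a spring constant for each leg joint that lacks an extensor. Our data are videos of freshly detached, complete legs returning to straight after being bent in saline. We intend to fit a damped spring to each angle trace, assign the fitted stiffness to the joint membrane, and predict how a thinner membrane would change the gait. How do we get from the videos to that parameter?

Start with what produces the restoring torque. A narrow coxa can retain hemolymph after detachment. In a simple linear model, bending through angle θ displaces a volume aθ. If the leg's compliance, its volume change per unit pressure, is C, pressure rises by P = aθ/C. That pressure supplies torque aP. Adding the joint's own stiffness k gives

torque = (k + a²/C)θ.

Both terms scale with angle, so even a perfect fit cannot separate them. You could be assigning mostly hydraulic stiffness to the membrane.

Opening the leg removes the second term. Film matched bends with the coxa present, with it removed, and with one joint isolated between open segments cut at mid-length. Abrupt slowing followed by no extension suggests that k is small, so model a fluid compartment. If fast extension persists, fit the isolated joint, and credit the ventral membrane only if cutting it, with the dorsal hinge spared, stops the return.

Support for this picture is only qualitative, and time ratios are not force shares. Obtain final parameters by measuring torque across angles at controlled pressures.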